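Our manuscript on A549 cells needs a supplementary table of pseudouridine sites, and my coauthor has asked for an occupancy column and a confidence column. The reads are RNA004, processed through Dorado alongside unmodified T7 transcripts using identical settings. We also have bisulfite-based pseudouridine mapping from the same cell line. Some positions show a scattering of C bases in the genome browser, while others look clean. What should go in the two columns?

These data arise when Dorado reads bases from pore current, then separately classifies modification. On RNA004, pseudouridine usually gets read as U, so clean positions can be heavily modified. Cs may just reflect variants or mapping errors. Neither require nor count them.

For occupancy, report modified/(modified + canonical) among reference-matching reads, less the T7 false-positive rate for that centred 9-mer. List non-variant sites with at least 20 such reads and 20% after subtraction. Enter high confidence only where the bisulfite map agrees. Because others' results are mixed, verify headline sites with paired modified and unmodified oligonucleotides.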